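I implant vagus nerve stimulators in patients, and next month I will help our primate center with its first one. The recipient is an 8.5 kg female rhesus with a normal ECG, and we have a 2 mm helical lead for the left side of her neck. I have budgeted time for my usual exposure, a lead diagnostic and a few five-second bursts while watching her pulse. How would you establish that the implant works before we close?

Most surgeons would wrap the nerve with its epineurium intact, check impedance and look for bradycardia. In a rhesus, that can leave the sympathetic trunk inside the helix, because it often hugs the vagus and sometimes fuses with it. Your diagnostic cannot detect this.

Expose about 3 cm and track the trunk throughout under magnification, taking its apparent absence as likely fusion. Dissect it clear, gently opening any common epineurium without cutting fascicles. Keep it out of both contacts and the anchor.

Lengthen your bursts to 30 seconds, since breathing takes about 15 seconds to slow. Have her breathe spontaneously on propofol, and use 30 Hz biphasic pulses at 100 µs per phase, flanked by rests of at least 30 seconds. Climb from 0.2 mA until 100 × (respiratory rate − baseline) / baseline is repeatedly below −20%, typically at 0.8–1.2 mA.

Her pulse should dip only slightly, so do not add current to slow it. If it accelerates, search for enclosed sympathetic tissue, reposition and test again. These expectations rest on limited experience, so inspect every coil regardless.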